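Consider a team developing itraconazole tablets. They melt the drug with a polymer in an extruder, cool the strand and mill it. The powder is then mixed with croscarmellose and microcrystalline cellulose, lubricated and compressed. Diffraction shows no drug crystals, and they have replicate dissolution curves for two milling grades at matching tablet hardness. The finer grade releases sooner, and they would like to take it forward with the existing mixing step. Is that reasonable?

Yes, it is. You may remember that cellulose sometimes needs special handling, so let us recall when. If you wet it with a solution of a poorly soluble drug and evaporate the solvent, release may end up slower or faster than from a dry blend. Findings conflict between laboratories, so you would test your own product. You would start by loading the disintegrant alone and adding cellulose afterward, then compare that with a dry blend and with the same ingredients dried together.

Now trace the drug through this process. It goes from a melt to a glass to a powder, and it first meets the cellulose as a cool solid. There is no solvent to evaporate, and therefore no drying step to move the cellulose past.

Notice also that the team based its choice on measured dissolution, which is the property they care about. They should advance the finer grade, keep their mixing step, and complete the ordinary checks of flow, content uniformity and recrystallization during storage.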